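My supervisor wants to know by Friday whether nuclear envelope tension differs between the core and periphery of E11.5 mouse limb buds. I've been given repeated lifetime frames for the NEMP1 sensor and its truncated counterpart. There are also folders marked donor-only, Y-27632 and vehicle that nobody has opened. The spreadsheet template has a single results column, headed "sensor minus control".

Before filling that column, I must find out whether the control really marks zero force. Ordinarily, losing an anchor increases FRET and shortens lifetime. With NEMP1 or nesprin-2G in this tissue it can lengthen it instead. That knowledge comes from a single laboratory, so my own means must decide.

Those means need clean fits. The quick decay is probably autofluorescence, and blending it in would drag everything down. I'll get τauto from each full field, using a Poisson fit of A·exp(−t/τauto) + B·exp(−t/τsignal) convolved with the instrument response. Freezing τauto and the response, I'll extract τsignal from each envelope's combined frames, with one automatic tail cutoff rule.

The unopened folders matter. Donor-only ought to come out longest. Y-27632 inhibits Rho-kinase, so it should put the sensor below vehicle. I also need the control to outline nuclei as the sensor does, and to agree between core and periphery.

If those hold but the control reads longer, I won't claim compression or discard the sensor. I'll replace the column with each embryo's core-minus-periphery sensor lifetime and interpret it as relative tension.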